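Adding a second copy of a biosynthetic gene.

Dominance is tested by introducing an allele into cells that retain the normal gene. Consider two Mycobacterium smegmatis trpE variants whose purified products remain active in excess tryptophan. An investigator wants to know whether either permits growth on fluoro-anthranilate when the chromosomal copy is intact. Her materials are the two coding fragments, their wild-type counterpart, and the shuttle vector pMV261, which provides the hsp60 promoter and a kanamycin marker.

Colonies on a cloning plate arise only from cells that both take up a plasmid and tolerate what it expresses. Since hsp60 functions in E. coli, a DH5α transformant must live with unregulated TrpE, which may consume its chorismate or make excess anthranilate. The wild type can thus clone readily while the variants never appear. Nutrient-rich agar and the lack of a partner subunit are unreliable safeguards, and further picking is unlikely to help.

The remedy is to introduce the variant ligations directly into the mycobacterium. Prepare electrocompetent cells ahead of time, and suppress empty vector through directional cloning or phosphatase treatment. The wild-type plasmid may be built conventionally. Desalt each variant reaction into water and electroporate most of it, beginning with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. Ligated DNA gives far fewer transformants than intact plasmid, so spread the complete outgrowth on kanamycin at 25 µg/mL. M. smegmatis needs three to five days, whereas BCG would need three weeks.

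Verification also takes place without E. coli, where the original barrier would return. Judge how many colonies to examine from a vector-only ligation plate. Amplify across a vector-insert boundary to establish orientation and distinguish the plasmid from the chromosome. Then confirm positives by digesting amplicons and sequencing the promoter and every base of the insert. Finally, challenge the strains with fluoro-anthranilate in tryptophan-free medium. Dominant variants should be less susceptible, and the extra wild-type copy should act like empty vector.

The underlying evidence is slight, the mechanism is inferred, and its relevance beyond BCG is assumed. Leftover ligation can be tested in DH5α, where success with the wild type alone suggests adverse selection. Occasional variant clones require full sequencing for inactivating changes. Should the wild type also fail, suspect the reagents or competent cells first.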